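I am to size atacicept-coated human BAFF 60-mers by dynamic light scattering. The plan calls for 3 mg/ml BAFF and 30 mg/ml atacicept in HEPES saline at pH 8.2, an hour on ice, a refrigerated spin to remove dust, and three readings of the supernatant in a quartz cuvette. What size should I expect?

That spin assumes that only rubbish will be removed. But a cleanup acts on physical behaviour, and takes the target too if it behaves like the rubbish. I remember that acetone, used to wash fat from amine-coated magnetic particles, can also strip off the fluorinated pollutants they have captured, probably because the binding is partly hydrophobic.

My equivalent of that wash is the pellet. This particular complex precipitates almost completely on ice, so I should expect mostly small, free receptor in the cuvette. I could wrongly report that no discrete coated particles form.

The precipitation is unexplained, but it reverses at room temperature. I'll confirm that on an aliquot, keep the cold pellet and dissolve it in the same buffer on the bench. Then I'll remove leftover receptor by size exclusion at room temperature, and measure the early peak without chilling it. Coated particles are about 340 Å across in negative stain, which gives me a rough guide for their size in solution.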